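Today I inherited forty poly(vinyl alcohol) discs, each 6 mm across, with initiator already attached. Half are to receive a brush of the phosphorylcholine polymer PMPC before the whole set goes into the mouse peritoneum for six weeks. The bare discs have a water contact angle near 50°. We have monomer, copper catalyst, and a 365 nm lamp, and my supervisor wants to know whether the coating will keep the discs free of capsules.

Most people would grow as much polymer as possible and celebrate when the drop goes flat. I could make the discs much worse that way. Micrometre growth can roughen the gel and leave capsules several times thicker than no coating would.

I want about ten repeat units. Since length is approximately conversion × [monomer]/[free initiator], the essential ingredient is 50 mM sacrificial 2-hydroxyethyl 2-bromoisobutyrate alongside 500 mM monomer in water. I will add 10 mM NaBr and CuBr₂/tris(2-pyridylmethyl)amine at 1:4, piloting the catalyst loading and checking residual copper. Then I will sparge with argon for at least 30 minutes, irradiate for 20 hours, and wash thoroughly.

Vinyl NMR loss against an internal standard will give conversion, and surface phosphorus will confirm the graft. The angle should stay near 50°. Optical profilometry at identical settings must show the coated discs no rougher than the bare ones, ideally around 1.5 µm RMS. A severalfold rise means remaking them with more free initiator. Roughness is only the likely cause of the scarring, so capsule frequency, thickness, and collagen against the bare discs will decide the question.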